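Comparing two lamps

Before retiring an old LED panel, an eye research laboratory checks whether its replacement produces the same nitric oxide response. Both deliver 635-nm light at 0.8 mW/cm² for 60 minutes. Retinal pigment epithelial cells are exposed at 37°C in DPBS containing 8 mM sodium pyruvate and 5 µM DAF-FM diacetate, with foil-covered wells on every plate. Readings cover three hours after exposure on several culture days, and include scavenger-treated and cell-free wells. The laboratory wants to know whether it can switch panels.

Comparisons of this kind can mislead when the exposure buffer lacks fuel or when its fuel differs between groups. Omitting substrate can erase the red-light response, and succinate can reverse it, so a buffer difference may pass for a lamp difference. Here every well has the same 8 mM pyruvate. That concern does not apply, and a standard paired comparison is appropriate.

1. Decide how large a difference between panels would matter for the laboratory's work. Set this margin before examining the results.
2. Inspect the controls. Illumination should not appreciably brighten cell-free dye, and the scavenger should suppress the cellular response.
3. Subtract background and average replicate wells within each plate, treatment and reading time. Treat the culture day as the independent replicate.
4. Calculate 100 × (exposed − sham)/sham using each plate's own covered wells. Keep the raw fluorescence beside these percentages.
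5. Use the immediate reading as the primary endpoint. For each day, subtract the old panel's percent change from the new panel's.
6. Calculate the mean of these differences and its 95% confidence interval, mean ± t × SD/√n. Here n is the number of days, SD is the standard deviation of the differences, and t has n − 1 degrees of freedom.
7. Compare later readings at matching times, because the gap from sham can dip and then rebound. The dye accumulates signal, so use slopes when comparing production rates.

If the interval lies wholly inside the chosen margin, adopt the new panel. If it straddles a boundary, the comparison is inconclusive and a larger run is needed. If it lies wholly outside, treat the panels as different and examine their spectra, uniformity and heating. No additional substrate groups are required, and the conclusion applies to these cells under the stated assay conditions.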